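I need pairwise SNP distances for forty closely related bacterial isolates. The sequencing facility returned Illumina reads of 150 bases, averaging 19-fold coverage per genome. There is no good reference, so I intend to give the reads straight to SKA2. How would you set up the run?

Choose the minimum k-mer count from your data. At your coverage, real k-mers often fall below the default of 5, so most SNPs can vanish and isolates look too similar.

Run `ska cov` at your intended k, including your shallowest samples. Inspect its suggested cutoff and the histogram's trough, which is more sensitive at low coverage. Pass the chosen value, probably 3, to `ska build --min-count`, then compute distances.

Expect to recover about nine SNPs in ten. That estimate rests on simulation, so compare thresholds yourself, and report the one you use alongside coverage.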